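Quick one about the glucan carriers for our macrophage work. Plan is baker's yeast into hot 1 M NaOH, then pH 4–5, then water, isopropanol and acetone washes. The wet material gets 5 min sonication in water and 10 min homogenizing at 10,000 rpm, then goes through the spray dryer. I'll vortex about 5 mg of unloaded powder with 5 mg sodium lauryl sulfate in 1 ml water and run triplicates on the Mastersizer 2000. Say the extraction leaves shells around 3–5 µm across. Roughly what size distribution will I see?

Hot alkali and the later washes strip out the cell contents and most of the mannoprotein, leaving hollow glucan shells that keep roughly the yeast's outline. Laser diffraction sizes whatever travels through the beam as one piece, so the question is whether those shells stay stuck together after drying. That would be a real concern with a cake dried in bulk and then ground. You're breaking up the wet clumps by sonication and homogenization, drying quickly in fine droplets, and redispersing in 0.5% SLS, which wets the powder well. The instrument's stirring and dilution help too, so I'd expect mostly single shells and a few small clusters.

You should therefore see one main peak near the size of the shells, with a volume median of roughly 4–6 µm and most of the material between about 2 and 10 µm. A modest coarse tail would be normal, because volume weighting emphasizes the occasional cluster. That puts the bulk of your powder in a size range that macrophages readily engulf.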